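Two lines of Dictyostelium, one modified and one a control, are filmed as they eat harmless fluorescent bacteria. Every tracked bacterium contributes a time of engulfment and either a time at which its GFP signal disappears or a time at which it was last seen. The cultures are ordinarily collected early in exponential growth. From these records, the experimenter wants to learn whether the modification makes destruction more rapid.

Each lifetime is the difference between two events, both located to the nearest frame. If the control takes T minutes and the modification removes a fraction f, then imaging every 30 seconds gives a gap of 2fT frames.

Sparse amoebae destroy Klebsiella in roughly 3–5 minutes. Supposing f is one quarter and T is 4, the gap is two frames, easily blurred by scoring uncertainty. If T were 17, the same fraction would give more than eight. The chief task is therefore to increase T, and the procedure follows from that.

1. Denser growth lengthens T about three- to sixfold. This is an unexplained observation from one pairing of strains, so test your control at 0.7, 2, 3.5 and 5 × 10⁶ cells/mL. Settle beforehand on the lowest density giving a 15–20 minute median with normal movement and feeding.

2. Because density alters T, it must be equal between lines. Inoculate each at target / 2^(t/d), for growth time t and measured doubling time d.

3. Because conditions must also match, wash all cells in pH 6 phosphate buffer containing 100 mM sorbitol, and use one amoeba per three settled bacteria.

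4. Because defocusing also removes signal, acquire five planes 3 µm apart at every time point for two hours.

5. Because some lifetimes are unfinished, censor them in Kaplan–Meier curves starting at engulfment. The area over 0–75 minutes is the mean fluorescent lifetime within that window, so 100 × control area / test area exceeds 100 when the test line is quicker.

6. Because bacteria in one session share conditions, the experiment is the replicate. Plan about eight, each with 30 bacteria from each line.

The inference holds if controls remain slow, differences are unrelated to harvest density, and phagocytosis and macropinocytosis are comparable. Since f may itself depend on density, the conclusion applies to dense cultures.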